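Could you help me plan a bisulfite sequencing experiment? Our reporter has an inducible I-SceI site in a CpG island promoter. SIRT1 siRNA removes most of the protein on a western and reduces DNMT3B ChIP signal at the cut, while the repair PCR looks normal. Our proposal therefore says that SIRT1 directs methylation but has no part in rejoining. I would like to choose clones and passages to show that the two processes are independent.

Your independence claim rests on normal repair, yet nobody has measured SIRT1 at the cut. A remnant too small to recruit DNMT3B might still support rejoining.

Before choosing clones, run ChIP beside the cut for SIRT1 and H4K16ac, with IgG and total histone controls. Compare knockdown and non-targeting cells before induction, at its end, and throughout repair. Build on your premise only if knockdown occupancy stays near background and acetylation stays high. If SIRT1 appears, even late, call its role in rejoining unresolved and repeat those checks with a degron or knockout.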